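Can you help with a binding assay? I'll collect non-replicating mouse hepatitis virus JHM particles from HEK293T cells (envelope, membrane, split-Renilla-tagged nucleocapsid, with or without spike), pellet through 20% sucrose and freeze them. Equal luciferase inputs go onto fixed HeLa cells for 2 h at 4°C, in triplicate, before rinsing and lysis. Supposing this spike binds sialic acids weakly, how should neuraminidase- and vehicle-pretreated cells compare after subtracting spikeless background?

HeLa cells lack mouse CEACAM1a, and fixation and cold prevent uptake, so the luciferase recovered after lysis and complementation reports attachment without the high-affinity receptor. Spikeless particles estimate how much comes from the membrane sticking to cells or plastic. Subtract their signal separately for each pretreatment, since removing sialic acids also changes surface charge.

Weak glycan binding depends on several spikes engaging at once, which raises the question of whether these particles carry enough intact spike. JHM spike sheds S1 fairly readily, and pelleting and freezing may cost some more. However, the same preparation goes onto both sets of cells, so a lower spike density would shrink the specific signal without creating or reversing a neuraminidase effect. It would erase the comparison only if binding fell to the spikeless level, which your vehicle wells will reveal directly. Particles assembled with the viral membrane and envelope proteins normally incorporate multiple spikes, and binding at 4°C helps preserve them, so there is no particular reason to expect that failure.

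Vehicle-treated cells should therefore show a modest but clear spike-dependent signal, and neuraminidase-treated cells should show less. How far it falls depends on the completeness of digestion and on any other contacts the spike makes. If sialic acids account for most of the attachment, the corrected signal after neuraminidase should drop most of the way towards zero.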